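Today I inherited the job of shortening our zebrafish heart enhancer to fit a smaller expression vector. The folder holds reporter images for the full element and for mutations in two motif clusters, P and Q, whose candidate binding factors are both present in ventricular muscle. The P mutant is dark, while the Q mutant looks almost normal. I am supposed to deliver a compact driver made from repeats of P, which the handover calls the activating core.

The design assumes that P supplies activation, but I only know that the enhancer needs it while Q is intact. Suppose P just stops Q from repressing. Losing P would silence the heart, losing Q would do little, and I would have these same images. Repeats of P might then drive nothing.

I will first mutate P and Q together, and compare that construct with the other three in one staining batch, normalized to a co-stained reference. I need two differences: Q mutant minus intact, and double mutant minus P mutant.

A first difference near zero or slightly negative, with a clearly positive second, would mean that P counters repression through Q. It would also mean that activation comes from elsewhere in the element, so I should map that sequence before trimming. P could still contribute some activation. With no rescue, P stays a reasonable candidate for the driver, although it might oppose a repressor I have not tested.

Knocking down P's factor would not decide this, since both explanations predict a dark heart. The repeat order can wait.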